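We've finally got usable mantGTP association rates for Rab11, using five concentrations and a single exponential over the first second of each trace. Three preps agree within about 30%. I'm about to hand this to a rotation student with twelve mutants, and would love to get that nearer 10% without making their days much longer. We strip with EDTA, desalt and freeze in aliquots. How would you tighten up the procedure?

I'd have the student run wild type from one large frozen batch every session and report each mutant relative to it. That cancels shared drift for one extra series.

Give them a single aliquoted mantGTP stock, checked by absorbance, and one buffer with 5 mM MgCl2 to swamp EDTA carryover. Fix the temperature, spin each freshly thawed aliquot, and keep even the lowest mantGTP concentration tenfold above protein so that active fraction barely matters. Fit at least five half-lives, since one second may truncate slower mutants.

Before handing over, run your three preps side by side. If they agree, the scatter was between days and 10% is realistic. If they don't, check for residual GDP and aggregation, and replace the desalt with gel filtration.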